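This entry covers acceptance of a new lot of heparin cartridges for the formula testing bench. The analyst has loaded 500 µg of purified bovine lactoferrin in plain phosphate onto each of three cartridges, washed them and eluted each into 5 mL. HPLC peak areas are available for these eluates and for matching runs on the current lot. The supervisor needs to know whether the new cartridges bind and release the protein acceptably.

The load contains only purified protein and buffer. Product-dependent losses arise when food components hold lactoferrin back or metals such as calcium hinder its capture. Neither is present here, so the ordinary lot comparison answers the question, with no need for buffer additives or repeated extraction.

1. Fit the standards from 10 to 250 µg/mL and require r² of at least 0.995. This range covers the 100 µg/mL expected from complete recovery.
2. Multiply each eluate concentration by 5 mL to obtain the mass returned. Divide by 500 µg and multiply by 100 to express it as a percentage.
3. Compare the two lots, and accept the new one if it meets the laboratory's usual limits. Identical loads make the comparison fair.
4. If both lots read low, examine the stock, phosphate strength and eluent, because these are common to both.
5. Record the outcome as cartridge performance only. Recovery from real foods is inconsistent across laboratories, so confirm it separately with a spike whenever a new product is introduced.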